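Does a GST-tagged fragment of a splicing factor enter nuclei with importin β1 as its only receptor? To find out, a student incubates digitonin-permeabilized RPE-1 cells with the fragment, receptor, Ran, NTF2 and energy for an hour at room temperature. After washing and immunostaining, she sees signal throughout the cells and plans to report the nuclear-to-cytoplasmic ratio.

Washing removes free cargo but leaves cargo adsorbed to cytoplasmic remnants. If adsorption multiplies cytoplasmic brightness by k, the observed ratio equals the true ratio divided by k. Recovering it therefore means preventing adsorption, so add 0.01% Triton X-100 during transport. This dose can block slightly better than 1% BSA while sparing nuclear accumulation.

That advantage rests on little evidence, so check both against unblocked cells. The reasoning also requires intact envelopes. After incubation, stain for PARP with no additional permeabilization, and keep the detergent if nuclei stay unstained while a 0.25% Triton control stains.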